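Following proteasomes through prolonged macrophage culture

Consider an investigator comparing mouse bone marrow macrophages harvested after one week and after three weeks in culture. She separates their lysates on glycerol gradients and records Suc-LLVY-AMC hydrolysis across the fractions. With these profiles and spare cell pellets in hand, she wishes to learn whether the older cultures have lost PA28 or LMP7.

Conventionally, peak size is taken as a guide to these proteins, yet either can disappear without shrinking it much. PA28α/β loss may scarcely alter the profile. LMP7 gives way to standard β5, and accounts differ inexplicably over whether hydrolysis then falls, holds or rises. Every sample must therefore be immunoblotted for both PA28 and LMP7, and the blots decide whether depletion has occurred.

To interpret activity as well, include wild-type cells and a knockout of each protein. This local check matters because the PA28 finding has little replication and laboratories do not all agree.

1. Freeze and thaw cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol, reserving lysate for blotting.
2. Spin equal protein through 20–40% glycerol containing ATP and magnesium at 280,000 g for 20 hours.
3. Incubate fractions with about 100 μM substrate for 30 minutes at 37°C.
4. Total the peak, usually near 31–33% glycerol, and divide by the control total.
5. Derive any threshold from the knockouts' separation and replicate scatter.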